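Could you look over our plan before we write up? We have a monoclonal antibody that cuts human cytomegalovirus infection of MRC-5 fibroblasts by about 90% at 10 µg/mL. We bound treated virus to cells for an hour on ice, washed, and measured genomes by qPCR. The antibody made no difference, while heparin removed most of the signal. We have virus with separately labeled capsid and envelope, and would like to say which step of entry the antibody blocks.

Measure binding at 37°C before calling this a post-attachment block. Ice may mostly report tethering to heparan sulfate, which is all your heparin control validates. An inhibitor with no effect there can still halve the particles that warm cells retain.

Preincubate labeled virus for two hours at 37°C with buffer, your neutralizing dose, or an isotype control. Split each mixture among cold binding, warm binding and infectivity assays. Give warm cells virus for 20 minutes, replace it with medium containing the same treatment, and fix 100 minutes later. Count surface and internal particles together, without protease stripping. Separately, score capsids lacking envelope signal as penetrated.

Divide treated by control values to get A for particles per cell and P for the penetrated fraction. Low A suggests impaired stable attachment, low P supports impaired penetration, and both can occur. Relative capsid delivery is roughly A × P.

Evidence for this temperature gap is thin, so check early time points to see whether degradation explains lower counts. Meanwhile, report only that binding on ice was not reduced.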